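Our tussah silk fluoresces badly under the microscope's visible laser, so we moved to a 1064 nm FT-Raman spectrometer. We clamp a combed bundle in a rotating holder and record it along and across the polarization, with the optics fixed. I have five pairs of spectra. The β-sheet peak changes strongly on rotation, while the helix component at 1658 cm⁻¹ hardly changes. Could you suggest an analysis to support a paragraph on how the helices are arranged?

Base that paragraph on the helical bands near 1266, 1241 and 1416 cm⁻¹ as well as amide I. On any Raman instrument, axial α-helices favor the parallel orientation at 1658 cm⁻¹ and axial 3₁-helices favor the perpendicular one. A bundle containing both can look isotropic there.

Make sure rotation keeps the same amount of silk in the beam. Then fit each pair jointly over 1150–1750 cm⁻¹, sharing peak positions, widths and shapes and preserving relative intensities. From the heights, calculate P = (I∥ − I⊥)/(I∥ + I⊥), taking uncertainties from your replicates and repeated fits. Coil at 1640 cm⁻¹ should come out near zero.

If 1266 and 1416 cm⁻¹ are clearly polarized while 1658 cm⁻¹ is flat, report oriented helices, probably of both types. The 1241 cm⁻¹ band cannot decide this alone, since your aligned sheets contribute to it. Write "consistent with random" only if every helical band is tightly centered on zero. Evidence for this cancellation is limited to one silk, so let these bands show whether it applies to yours.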